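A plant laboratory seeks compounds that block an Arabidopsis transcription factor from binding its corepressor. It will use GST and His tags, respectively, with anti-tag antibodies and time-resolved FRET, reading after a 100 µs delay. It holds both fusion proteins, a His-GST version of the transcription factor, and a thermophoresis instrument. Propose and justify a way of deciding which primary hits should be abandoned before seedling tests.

Model answer: Compound autofluorescence is the familiar concern, but it decays within nanoseconds and is largely excluded by the delayed reading.

A subtler issue is that the most accessible counter-screen would contain one of the intended targets. To attribute an effect to the measuring system, one must show that it persists when the biology is removed. If half of the biology remains, compounds acting on that half may still register.

The His-GST transcription factor would report quenchers and antibody blockers, but might also report its own ligands. For example, GST dimerisation may allow energy transfer between molecules, which a ligand could disturb. This mechanism is hypothetical, and the small amount of evidence for the behaviour concerns a GTPase, so for a plant protein it is a possibility to check. The resulting error would be to overcount artefacts and abandon true binders.

Activity in the absence of corepressor is therefore inadequate grounds for rejection, and such hits should be retained until a tag-only control has been run. The laboratory should prepare His-GST, titrate the dual-tagged factor to the primary assay's signal, and use both controls at that concentration under identical antibody and buffer conditions. Each hit then receives a dose response in all three assays. Those inhibiting His-GST at comparable concentrations are abandoned. Those inhibiting the dual-tagged factor while sparing His-GST proceed to thermophoresis against the factor without GST, alongside hits that were flat in both controls.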